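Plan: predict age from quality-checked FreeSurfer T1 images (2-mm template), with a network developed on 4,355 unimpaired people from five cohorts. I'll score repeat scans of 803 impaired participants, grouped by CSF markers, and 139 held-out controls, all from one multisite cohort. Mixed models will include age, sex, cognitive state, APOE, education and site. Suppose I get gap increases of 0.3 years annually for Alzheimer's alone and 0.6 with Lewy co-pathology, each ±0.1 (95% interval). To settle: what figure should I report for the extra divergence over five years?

The quantity needed is the difference between the two slopes, 0.6 minus 0.3, or 0.3 gap-years per year. To distort it, an artefact must change over time and do so differently between groups.

A participant typically returns to the same site at each visit, so that scanner's signature is mostly a constant offset, absorbed by the site term and the participant's intercept. Upgrades can introduce jumps, but both groups belong to one cohort and should encounter them similarly. Explaining the result would require about 1.5 years of accumulated bias specific to one group, which is unlikely without a marked imbalance in scanner changes.

During each scan, the participant must lie still for several minutes. Someone with Lewy pathology may become drowsy or restless, and motion can make a brain look older. However, quality checks remove the worst scans, 2-mm sampling reduces sensitivity to fine blur, and only motion that worsens faster in that group would bias the slope. Brain structure itself remains essentially stable through the wait and the scan. Any residual effect is probably small.

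The figure to report is about 1.5 years of extra brain age gap over five years with Lewy co-pathology, from increases of 3.0 versus 1.5 years. Treating the slopes as independent gives an annual uncertainty of ±0.14 and a 95% interval of roughly 0.8–2.2 years. The final interval should come from the model's group-by-time contrast, and the figure should be labelled a linear projection if follow-up is shorter than five years.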